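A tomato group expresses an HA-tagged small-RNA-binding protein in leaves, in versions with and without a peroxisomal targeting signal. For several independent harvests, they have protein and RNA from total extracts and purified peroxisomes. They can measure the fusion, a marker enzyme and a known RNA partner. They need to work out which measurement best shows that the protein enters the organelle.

Let protein enter at rate J and disappear with rate constant k. Its steady level is J/k, so rapid loss can hide efficient import from any antibody, however abundant the protein is in total extract. Stable RNA left inside keeps accumulating. HA fusions can behave this way, although evidence is sparse and the loss mechanism is unconfirmed. Therefore, require reproducible, signal-dependent arrival of the partner, with that RNA in both total extracts and comparable marker recovery. Because J/k may be small, titrate a larger peroxisomal load for the fusion than for the marker, and report both.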